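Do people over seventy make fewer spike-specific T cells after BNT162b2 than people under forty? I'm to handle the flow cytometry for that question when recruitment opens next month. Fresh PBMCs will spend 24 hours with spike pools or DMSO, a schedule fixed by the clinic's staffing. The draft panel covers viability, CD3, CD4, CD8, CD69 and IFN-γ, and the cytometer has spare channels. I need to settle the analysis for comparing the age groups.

These data will arise from two kinds of response in the same well. Conventional T cells recognise peptide and are the only IFN-γ producers at eight hours. By our harvest, bystanders including MAIT, γδ T and NK cells will have become the majority, in a process dependent on IFN-γ receptor signalling. They respond only as a consequence of adding peptide, so taking away the DMSO value leaves them counted, and MAIT cells would get through a CD69 gate.

Circulating MAIT cells tend to decline with age, so I could mistake a difference in bystanders for a difference in vaccine memory.

I'd choose eight hours if staffing allowed. As it doesn't, I'll add TCRγδ, Vα7.2 and CD161. Starting from live CD3+ lymphocytes, I'll take out γδ cells and then Vα7.2+ CD161-high cells, gate CD4 and CD8, and subtract the matching DMSO percentage from each IFN-γ+ percentage.

How far this will move the numbers isn't known, so I'll analyse a few known responders, young and old, with and without the exclusions. If the results coincide, the draft panel stays. If they diverge materially, I'll use the exclusions for every participant.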